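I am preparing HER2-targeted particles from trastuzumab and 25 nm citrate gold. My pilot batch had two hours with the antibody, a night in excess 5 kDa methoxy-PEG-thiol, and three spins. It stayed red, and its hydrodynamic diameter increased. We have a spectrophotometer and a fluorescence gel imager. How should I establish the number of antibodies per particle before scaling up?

PEG alone could explain both observations. Antibody held only by adsorption can drop below detection during that backfill and wash, even if it went on first with room to spare. The thiol probably displaces it. This varies between laboratories, so compare your recipe with a tethered version.

1. Combine 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate and trastuzumab at 2.5:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C.
2. Give bare gold about ten IgGs per particle for two hours at 4 °C, using less if it aggregates. Treat unmodified trastuzumab identically.
3. Backfill both overnight in the cold and wash.
4. Find the particle molarity by dividing absorbance at 450 nm (1 cm path) by 1.1 × 10⁹.
5. Add DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant on a fluorescently stained gel against plain and PEGylated trastuzumab.

Antibodies per particle equals (protein mass / protein molar mass) / moles of particles. Plan on the tether keeping roughly half the input, and measure every batch.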